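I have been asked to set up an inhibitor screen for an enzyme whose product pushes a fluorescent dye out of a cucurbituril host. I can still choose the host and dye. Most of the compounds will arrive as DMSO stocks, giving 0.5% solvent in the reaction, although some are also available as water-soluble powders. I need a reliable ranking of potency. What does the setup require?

The usual approach is to put everything in one well and match the DMSO in the controls, but that corrects only an offset and cannot restore a lost assay window. With cucurbit[6]uril and DSMI in Tris at pH 7.5, DMSO dims the complex without any enzyme present. About half the signal goes near 0.05%, and most of the window is gone at 0.5%. Competition for the cavity is the probable cause, but my plan does not depend on that.

First, I will dissolve whatever I can in water, which keeps both the window and continuous reading.

Second, if I choose that pair and need DMSO, I will separate reaction from detection. For human ornithine decarboxylase, I would preincubate 1 µL of stock with 99 µL of enzyme at 178 ng/mL for 15 minutes at 37 °C, then add 100 µL of 200 µM ornithine at the same temperature. Timed 2 µL samples go into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, giving 0.005% DMSO. I would read after more than 10 minutes in the dark. Another enzyme will need its own reaction conditions. Using 10 mM Tris instead of 50 mM widens the window further, but will not by itself prevent the interference.

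Third, if I choose another pair, I will test before diluting, because it may be far more tolerant and dilution costs enzyme, substrate and continuous reading. On one enzyme-free plate I will read 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO in triplicate, with and without the expected product. The gap is my window. If it stays near its solvent-free size and well above noise, I keep one well with matched vehicle. If it shrinks badly, I use water or dilute to the highest harmless level.

IC50 values can shift between formats, so I will rank compounds within one format, and start screening once product is detectable and the Z-factor exceeds 0.5.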